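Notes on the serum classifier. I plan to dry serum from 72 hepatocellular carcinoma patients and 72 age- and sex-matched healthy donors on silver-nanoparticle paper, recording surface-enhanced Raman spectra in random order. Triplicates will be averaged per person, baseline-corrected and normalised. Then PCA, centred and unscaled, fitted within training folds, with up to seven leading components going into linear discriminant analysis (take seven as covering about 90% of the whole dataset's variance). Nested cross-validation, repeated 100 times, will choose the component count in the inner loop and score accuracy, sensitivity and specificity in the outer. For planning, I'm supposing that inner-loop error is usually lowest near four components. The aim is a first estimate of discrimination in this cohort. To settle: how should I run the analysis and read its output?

Run the analysis as planned, and read the outer-loop results as a first estimate of how well this pipeline separates patients from healthy donors in this cohort.

Use stratified folds, with one averaged spectrum per person. Within each outer training set, let the inner loop choose from one to seven components, refit PCA and the discriminant with that number, and predict the held-out people. Pool those predictions to get accuracy, sensitivity and specificity for each repeat. Report their means and spread over the 100 repeats, along with how often each component count was chosen.

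PCA ranks components by variance, so could stopping at seven cut off a classifier that is still improving? That would show as inner-loop error continuing to fall at seven, with selections piling up at the limit. With the minimum usually near four, components five to seven are already available and bring no gain. There is no sign that the cap is restricting performance, so keep it.

The outer scores are fair because the held-out people influence neither the components nor the tuning. Accuracy well above the 50% chance level indicates spectral differences between these groups. The spread across repeats reflects only how the data were split, since every repeat reuses the same people. Sampling uncertainty is larger: a sensitivity of 85% from 72 patients, for example, would have a 95% interval of roughly eight percentage points either way.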